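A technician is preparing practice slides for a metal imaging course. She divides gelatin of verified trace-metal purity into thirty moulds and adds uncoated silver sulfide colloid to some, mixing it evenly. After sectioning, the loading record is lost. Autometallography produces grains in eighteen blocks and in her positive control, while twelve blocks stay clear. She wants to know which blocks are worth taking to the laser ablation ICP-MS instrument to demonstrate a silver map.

Start from what generates each signal. Write the total metal concentration as T = R + U, where R is reactive inorganic deposit and U is metal in forms that cannot be developed.

Grains appear when R exceeds the staining limit, s. A map is positive when R + U exceeds the ablation limit, a. For developable deposits, s lies far below a.

A clear section therefore establishes only that R < s, which gives T < s + U. In material of unknown chemistry, such as autopsy brain, U can exceed a by itself. That is why unstained tissue can yield positive maps, and why such specimens all need both measurements.

Here the gelatin began clean and received only bare silver sulfide, which the developer readily reveals. Thus U is effectively zero, and a clear section implies T = R < s < a. The positive control shows that development worked, and even mixing makes each section representative.

She can set aside the twelve clear blocks and choose among the eighteen, beginning with the darkest, since faint ones may fall below a. No silver-removal test is needed, because only one metal was present.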